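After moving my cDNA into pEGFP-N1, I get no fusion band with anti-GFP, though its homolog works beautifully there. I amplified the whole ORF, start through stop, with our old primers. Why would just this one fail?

You've most likely carried over the stop codon. In pEGFP-N1, GFP sits downstream of the insert, so translation ends at your native stop and makes untagged protein, which anti-GFP can't see. The homolog was presumably cloned without its stop.

Check your reverse primer and sequence across the junction with a reverse primer in the start of EGFP, such as the standard EGFP-N primer. Comparing that with the homolog's junction should settle it.

To fix it, reamplify with a reverse primer that omits the stop and keeps the ORF in frame through the linker into EGFP. Alternatively, delete the stop from your existing clone by site-directed mutagenesis, correcting the frame at the same time if needed. Translate the whole planned fusion in software before ordering, since the old primers may not match this vector's frame, and check for a good Kozak context while you're there.

Sequence the new clone, then transfect it beside the homolog and empty vector. Expect a band about 27 kDa larger than your protein. If a verified fusion still gives nothing, lyse directly in SDS sample buffer to check for insolubility, then try GFP at the other end. Your current insert, stop included, can go into whichever pEGFP-C vector matches its frame, provided the protein has no N-terminal targeting signal.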